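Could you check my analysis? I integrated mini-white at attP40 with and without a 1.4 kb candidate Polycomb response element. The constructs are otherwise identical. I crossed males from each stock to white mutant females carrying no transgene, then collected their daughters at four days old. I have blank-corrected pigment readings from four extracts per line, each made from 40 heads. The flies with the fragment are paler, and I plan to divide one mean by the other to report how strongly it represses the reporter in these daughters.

Your simple ratio is the right analysis.

Extra care is needed when you compare homozygotes with heterozygotes to measure pairing-sensitive silencing. At some landing sites, mini-white alone gives far more than twice the pigment in homozygotes, so that comparison needs the empty reporter's own heterozygote/homozygote ratio as its baseline. Your mothers carried no transgene, however, so every fly you measured has one copy. No assumption about a second copy enters your calculation.

1. Check that the paler extracts read clearly above the blank, because ratios become imprecise near background.
2. Calculate repression index = mean empty reporter pigment / mean test pigment. A value clearly above 1 indicates repression.
3. Report both means and the index, carrying through the uncertainty from both sets of extracts.

Describe the result as repression of a single reporter copy in the adult eye at attP40. If you also want to attribute it to Polycomb, cross both lines into a Polycomb mutant background and check that only the test line darkens. Include transgene homozygotes in that follow-up, since heterozygotes may not respond.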